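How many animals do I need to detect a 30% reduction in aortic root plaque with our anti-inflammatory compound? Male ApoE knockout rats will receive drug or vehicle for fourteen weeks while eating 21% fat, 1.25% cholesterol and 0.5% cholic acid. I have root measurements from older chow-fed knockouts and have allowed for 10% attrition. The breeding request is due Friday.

Your attrition could be 100%. Wild-type rats withstand that Paigen diet for months, but knockouts can all die without warning in the first two weeks, seemingly from lung edema. Breeding extras will not fix this, so settle the diet first.

If your chow-fed animals have enough plaque to measure a reduction, use chow and those data. If not, test a milder diet, such as Western feed lacking cholate, on a few knockouts for at least four weeks. Experience varies between laboratories, making this local survival check essential. Watch breathing twice daily and euthanize if it becomes labored. Sample lipids at baseline, about day five and weekly, stopping the diet if they keep soaring. Edema or emboli at necropsy disqualify it.

Next, estimate mean root plaque and its standard deviation (SD) on the chosen diet at your endpoint age. For 80% power at a two-sided 5% level, you need roughly 16 × (SD / (0.30 × mean))² rats per arm. Divide by the expected surviving fraction, allowing for deaths beyond the pilot period, and retain a chow reference group.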